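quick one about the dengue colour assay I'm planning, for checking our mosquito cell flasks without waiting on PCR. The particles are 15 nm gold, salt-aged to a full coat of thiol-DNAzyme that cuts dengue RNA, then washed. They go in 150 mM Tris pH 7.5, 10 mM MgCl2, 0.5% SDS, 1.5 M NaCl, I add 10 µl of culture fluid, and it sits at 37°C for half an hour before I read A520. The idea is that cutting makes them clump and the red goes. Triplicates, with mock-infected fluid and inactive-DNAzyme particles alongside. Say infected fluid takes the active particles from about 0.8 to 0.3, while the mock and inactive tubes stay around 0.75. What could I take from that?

My first thought is whether the magnesium could clump the particles by itself, since divalent ions screen and bridge DNA phosphates. But a full thiol-DNA coat tolerates high salt well, and every tube contains the same 10 mM. Active particles with mock fluid stay at 0.75, so the background loss is about 0.05, against 0.5 with infected fluid. Magnesium may help aggregation along, but it cannot explain that tenfold difference alone. The inactive particles also stay red in infected fluid, which argues against cell debris or altered medium being sufficient.

Next I'll compare amounts. An A520 of 0.8 means roughly 2 nM particles, or about 10¹¹ in an assumed 100 µl, each carrying around a hundred strands. Ten microlitres of a well-infected culture might supply roughly 10⁶ to 10⁸ genomes. The DNAzyme won't run out, but particles outnumber targets by a thousand or more, and cutting RNA doesn't remove their protective DNA. So I wouldn't have predicted such a large drop from cleavage alone. If you see it, something must amplify the response or supply much more target, and I wouldn't assume a weakly infected flask will do the same. That limits what I can say about mechanism and sensitivity, though it doesn't erase the controlled difference.

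I would take that result as good evidence that the assay distinguishes your infected fluid from mock in 30 minutes, in a way that depends on the active DNAzyme and is consistent with recognition of dengue RNA. It isn't a magnesium false positive. It wouldn't prove that cutting itself causes the clumping, give a titre, or show that a red tube means a virus-free flask. Before relying on negatives, run a dilution series of infected fluid against PCR to find the detection limit.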